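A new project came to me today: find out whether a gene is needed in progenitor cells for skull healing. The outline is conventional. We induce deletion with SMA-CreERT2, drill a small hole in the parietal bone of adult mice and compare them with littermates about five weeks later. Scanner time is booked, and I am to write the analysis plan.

Where will the bone form, and where will the gene actually be gone? Repair comes from the outer periosteum, the cut edge and the dural surface. The last makes about 60% of it, yet this Cre scarcely touches it. A single scan volume would mostly reflect untargeted repair and old skull, so even a severe local deficit could look like noise.

My primary outcome should therefore be new bone area wherever recombination occurs. I'll establish that in injured reporter animals, with tamoxifen timed as for the knockouts. Then I need central sagittal H&E sections with both surfaces preserved and a constant margin, initially 0.5 mm. Cement lines and collagen orientation will let me exclude old bone and draw the three regions individually. I'll average by animal and test genotype region by region, expecting deficits to match the labeling. The dural region serves for comparison, and the scans become supporting data.

The proportions rest on limited evidence, so I'll check them in our controls, especially if age, hole size or dural condition differs.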